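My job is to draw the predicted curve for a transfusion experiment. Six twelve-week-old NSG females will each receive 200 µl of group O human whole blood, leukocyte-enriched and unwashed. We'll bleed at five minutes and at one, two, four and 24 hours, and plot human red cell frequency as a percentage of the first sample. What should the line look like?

The graph's origin isn't the experiment's origin: there is a gap between starting things and measuring them. Anything fast enough to act within such a gap is absorbed into the first number. I remember this from Anaplasma titrations, where the bacteria's compartments inside host cells start discharging before the next-day count, leaving fewer than were really formed.

My five-minute bleed is that count. If cells have already left, I'll be dividing by too little. I'm tempted to draw a dip and a partial recovery, but that describes the fraction of the dose in circulation. Rescaled to its own low point, the same curve goes upward, and I might dismiss good data as bad bleeds.

Whether cells come back depends on the product. In NSG mice, human cells are partly sequestered by five minutes, and unwashed, leukocyte-enriched blood does tend to rebound, probably through their release. So I'll draw red cells rising above 100% over two to four hours, height unspecified, with few left at 24 hours. I'll request a pilot sampled intensively from one minute, and about 20 µl of washed fluorescent mouse red cells per dose. Recovery will be the human-to-tracer ratio in blood over the ratio injected.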